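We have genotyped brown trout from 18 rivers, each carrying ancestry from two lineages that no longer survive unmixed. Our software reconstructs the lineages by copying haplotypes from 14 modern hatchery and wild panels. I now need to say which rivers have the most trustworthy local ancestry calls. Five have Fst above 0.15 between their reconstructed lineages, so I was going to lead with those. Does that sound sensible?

Those five could still be poorly resolved, because even distant lineages look alike to the software when each panel is equally related to both. Calculate Fst, F, from lineages a and b to each panel p, then average [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]) over your 14 panels. This is Rst. Order the rivers by it, alongside expected accuracy. Where both are low, suspect the donors. Rst is a rough, lightly tested diagnostic without a pass mark, so check it on simulated mixtures whose true sources you withhold.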